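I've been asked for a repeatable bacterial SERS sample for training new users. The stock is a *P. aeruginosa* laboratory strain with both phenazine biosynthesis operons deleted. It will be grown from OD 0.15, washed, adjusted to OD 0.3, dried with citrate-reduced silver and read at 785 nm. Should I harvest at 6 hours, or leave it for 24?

Drying after washing makes me pause, since damaged cells can shed compounds that were sheltered from the rinse. In a producing strain, this is probably why pyocyanin can dominate at 6 hours while barely showing at 24, when the broth is blue-green. A trainee could easily mislabel those bands as nucleobases.

But cells can release a pigment only if they have made it. Pyocyanin is a phenazine, and without either operon this strain has none at any age. Drying may still free other contents, which is fine for a training sample.

That leaves repeatability to decide it, and late exponential cultures are usually more consistent than day-old ones. I'll harvest at 6 hours, dry 10 µL drops on foil, and record the usual triplicates on three days, with no search for a pigment-free harvest.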